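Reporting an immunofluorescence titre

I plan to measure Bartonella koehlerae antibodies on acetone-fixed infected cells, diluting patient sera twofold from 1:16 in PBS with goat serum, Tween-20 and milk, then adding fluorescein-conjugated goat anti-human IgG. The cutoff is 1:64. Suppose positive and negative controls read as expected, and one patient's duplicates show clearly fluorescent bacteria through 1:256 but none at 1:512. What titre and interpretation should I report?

The endpoint is the last dilution showing clearly fluorescent bacteria, so I need to ask whether anything besides specific antibody could separate this patient from the negative control. Antigen, diluent and conjugate are shared, but total IgG and serum stickiness differ between people, so background need not cancel exactly.

Could ordinary IgG sticking to the fixed cells explain the result? It would have to remain visible at four times the cutoff dilution, despite goat serum, milk and Tween-20, while the control serum stayed negative. That would probably take at least severalfold more nonspecific binding than normal, and nothing here suggests such an unusual serum. Binding to host cells would also tend to give diffuse or nuclear staining, whereas these duplicates show distinct bacteria that titrate out. I find that explanation unlikely.

The patient could also differ in exposure to related organisms. Antibodies to other Bartonella species, such as B. henselae, can recognise shared antigens, and blocking would not remove that binding. This limits how firmly I can name the infecting species, but it does not change the measured titre.

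I would report a B. koehlerae IgG titre of 1:256, seropositive at a cutoff of 1:64, with concordant duplicates and valid controls. This supports exposure to B. koehlerae or an antigenically related organism. A single titre does not distinguish past from active infection, so if that matters clinically, I would look for a fourfold rise in a later serum or request PCR.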